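Give blood progenitors a signaling protein on tiny lipid disks, see them outgrow buffer controls, and you might credit the protein with everything. Yet empty disks also increase cell numbers, for reasons unknown.

Likewise, a transporter in negatively charged vesicles and low salt can seem to need calcium. Magnesium works equally well, probably because the membrane just needs divalent ions. Both controls remove more than the property being tested.

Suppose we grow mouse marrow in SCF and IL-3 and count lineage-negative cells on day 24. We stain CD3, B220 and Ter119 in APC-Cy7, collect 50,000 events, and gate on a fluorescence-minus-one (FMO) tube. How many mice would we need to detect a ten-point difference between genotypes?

Notice that this control, too, omits a whole reagent, so whatever any similar material would do gets counted as specific. Here, that is sticking. By day 24 mast cells dominate, and they bind antibodies nonspecifically, forming a broad, dim population that the FMO calls lineage-positive. We would undercount negatives, and extra mice would only make the error more precise.

So repair the gate before calculating numbers. For each genotype, stain the complete panel with the lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration. Add heparin alongside Fc block to both these controls and the fully stained samples to suppress binding. Put the boundary above the isotype tube's dim population, and estimate variation between mice from a pilot gated that way.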